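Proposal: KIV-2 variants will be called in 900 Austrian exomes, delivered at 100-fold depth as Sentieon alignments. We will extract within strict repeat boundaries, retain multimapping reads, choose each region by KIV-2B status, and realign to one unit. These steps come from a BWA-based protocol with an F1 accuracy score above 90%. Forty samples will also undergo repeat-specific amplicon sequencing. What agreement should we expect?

Review: One might question the KIV-2B marker, but it was established in Europeans and suits this cohort. My concern is that an accuracy figure earned by a whole chain of operations is being borrowed for a chain with a different first link. When that link controls what enters, later steps inherit its omissions and its contaminants, however faithfully they are copied.

In this proposal, the provider's alignment determines which reads fall inside the strict boundaries. KIV-2 reads assigned to neighbouring kringles are gone, and neighbours' reads assigned to KIV-2 generate false variants. Agreement with amplicons could therefore be well below the benchmark, and the applicants might blame their libraries. A loss of around twenty F1 points is possible, although the evidence is thin and does not separate software from settings or reference.

Neither realigning to one unit nor Sentieon's being a reimplementation of BWA-MEM justifies expecting the published accuracy. The applicants should request raw reads, or regenerate paired FASTQ from each entire BAM after grouping by read name. All reads should be remapped to the whole genome with the protocol's BWA version, options and reference before extraction. An F1 above 90% then becomes a reasonable target, to be checked with the forty amplicon samples, separately by subtype.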